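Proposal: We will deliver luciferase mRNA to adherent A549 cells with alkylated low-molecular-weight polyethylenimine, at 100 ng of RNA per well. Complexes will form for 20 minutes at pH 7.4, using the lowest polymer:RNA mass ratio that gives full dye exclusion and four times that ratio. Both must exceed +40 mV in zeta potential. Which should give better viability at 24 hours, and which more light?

Review: The lower dose is set by a test of one function, although the ingredient has two. It must capture the cargo and also keep the resulting particles apart, which can take considerably more material. Particles left short clump together, and clumps probably sink onto the cells beneath, delivering a larger dose than the same cargo finely dispersed.

Here dye exclusion certifies only capture. If the lower ratio clumps, expect it to be both brighter and more toxic, despite containing a quarter of the polymer. You could easily credit the light to a better formulation and blame the deaths on the carrier's chemistry.

Lipid-modified polycations can form micron-sized aggregates with nearly all the RNA encapsulated and a zeta potential above +40 mV, so please withhold the viability prediction until you have diameters. Measure both preparations after the full 20 minutes, ideally in culture medium too. If the lower ratio is near a micron, remake it at about pH 5.4 with polymer and RNA unchanged, alongside buffer-only and polymer-only controls. Smaller particles together with recovered viability would implicate aggregation, and you should expect the luminescence to fall as well.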